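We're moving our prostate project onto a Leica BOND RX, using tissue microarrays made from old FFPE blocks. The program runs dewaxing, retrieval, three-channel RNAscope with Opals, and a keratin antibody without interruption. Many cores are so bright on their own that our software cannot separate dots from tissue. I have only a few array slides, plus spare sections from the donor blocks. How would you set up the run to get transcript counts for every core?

The usual way to add a photobleach is to treat slides before hybridization, leaving the automated staining uninterrupted. Unfortunately, alkaline peroxide at that stage harms RNAscope staining, most likely by damaging the targets, so cores could look clean yet falsely negative. Waiting until the run ends puts your dyes at risk.

Split the program after AMP3 instead. The probe and amplifier complexes can then tolerate bleaching, and neither HRP reagent nor fluorophore has been applied.

Run the first segment with your normal pretreatment and peroxide block. Unload, dip in PBS, and place the slides flat in a transparent tray. Cover with newly made PBS containing 24 mM NaOH and 4.5% hydrogen peroxide, and light from below on a white lightbox for 30 minutes. Flush generously with sterile deionized water followed by wash buffer. Reload for the three rounds of HRP, Opal and blocker, then keratin.

The basis for this is a qualitative observation in kidney tumors, so try your spares first. With imaging fixed, bleaching should darken the background, preserve PPIB counts and leave dapB negative. Cut the minutes if PPIB suffers.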